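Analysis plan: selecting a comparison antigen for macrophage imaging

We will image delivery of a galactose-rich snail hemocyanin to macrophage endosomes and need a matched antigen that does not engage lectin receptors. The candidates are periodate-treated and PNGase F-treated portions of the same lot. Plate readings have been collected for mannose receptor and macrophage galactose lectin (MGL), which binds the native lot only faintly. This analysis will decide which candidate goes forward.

A quick selection based on lost mannose receptor binding could approve an antigen that engages MGL better than the original does. Periodate spares sugars lacking vicinal diols, including 3-substituted galactose and GalNAc, and may make them easier to reach. We therefore expect increased MGL binding after oxidation and little change after digestion. The mechanism is unconfirmed, and we will verify the direction across periodate doses.

For each receptor separately, we will subtract blanks and calculate treated minus mock-treated signal, using two-sided intervals. We will not average across receptors, since opposite changes could cancel. If digestion required dissociation, its comparator will be dissociated, undigested protein.

Any increase will be retested after aldehyde reduction and with EDTA or competing GalNAc. An oxidized nonbinding glycoprotein will control for stickiness. Labeled lectins of several specificities will reveal sugars remaining on the immobilized candidates.

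A candidate that retains or gains specific binding will be rejected as a lectin-negative antigen. If both fail, imaging will use native antigen with receptor blockade.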